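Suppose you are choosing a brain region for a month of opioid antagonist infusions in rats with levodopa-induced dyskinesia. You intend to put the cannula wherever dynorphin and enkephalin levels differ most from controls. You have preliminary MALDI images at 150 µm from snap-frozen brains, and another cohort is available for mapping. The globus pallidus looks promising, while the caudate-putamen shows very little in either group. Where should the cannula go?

You cannot choose yet, because those images show only what survived handling. Peptidases keep cutting until the brain freezes, and they probably start again when you thaw a section onto the slide. Enkephalins can all but disappear from the caudate-putamen while staying visible in the pallidus. You could spend your month infusing the wrong place.

So, with the next cohort, inactivate the enzymes by heat before you freeze anything. That matters more than everything else I will say.

First, bring a conductive stabilizer to 95 °C before decapitation. Second, remove the brain and put it in the holder whole and unfrozen. Third, evacuate the holder for thermal contact, select the structure-preserving program for fresh tissue, and start within one minute of decapitation. Give every animal the same delay. Fourth, let the cycle run out, since thicker tissue takes longer to heat through. Fifth, freeze the brain and store it at −80 °C. Then section and image as usual, with root-mean-square normalization.

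You can expect a severalfold gain for many intact peptides. You will also see a little flattening, drying and a few voids. At 150 µm you can live with those, but check the morphology before going much finer.

The size of the gain is uncertain, and the evidence does not settle how much colder freezing would help. So run a pilot against your own snap-frozen tissue. In each region, divide the dynorphin A(2–8) signal by the dynorphin A(1–8) signal. You want to see more parent and less fragment, because better sensitivity alone would lift both.

What if you have no stabilizer? Map the abundant peptides, report those ratios, and never rule out a region because it looks empty. With stabilized brains, you can compare dyskinetic and control animals region by region, and let that comparison place your cannula.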